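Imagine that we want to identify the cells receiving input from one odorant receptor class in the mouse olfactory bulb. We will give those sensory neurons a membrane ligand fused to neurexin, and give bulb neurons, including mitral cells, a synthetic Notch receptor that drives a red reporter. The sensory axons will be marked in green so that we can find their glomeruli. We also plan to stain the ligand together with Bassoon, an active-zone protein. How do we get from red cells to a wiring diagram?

We begin by asking which cells ought to stay dark. In the fly antennal lobe, an overexpressed neurexin fusion can arrive at active zones and still label neurons of the wrong glomeruli. If the culprit is ligand outside synapses, as seems most likely, then any axon brushing past a receptor-bearing cell offers a chance for error. In a mouse, that is something to anticipate and test. Your Bassoon stain will show where the ligand goes, but it cannot show that only partners respond. Results also differ from one laboratory to the next, so you need your own check.

First, define the non-partners. A mature mitral cell typically sends its primary dendrite to one glomerulus, so mitral cells serving glomeruli without green axons are your negative population. Confirm that they carry the receptor, or their darkness means nothing.

Second, prepare separate animals with synaptobrevin and syndecan fusions. In the fly lobe, these restrict uniglomerular labeling to the donor glomeruli, which makes them reasonable first choices here. Keep neurexin in the comparison, since it may perform well in your system.

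Third, include animals with receptor and reporter but no ligand expression, to measure background.

Fourth, trace the primary dendrite of each red mitral cell and count those ending inside and outside green glomeruli. The fly guideline of 10–20 lobes per ligand is a starting point for how many bulbs to score.

Fifth, if mismatches exceed background, try another domain or a lower dose, and repeat the count. If true partners are missing, stain for the receptor, try more ligand, and check specificity again.

This test cannot expose nonsynaptic labeling within the correct glomerulus. So build your diagram with the ligand that labels known partners and spares the negative population, and draw each new connection as a dotted line until electron microscopy or paired recordings confirm it.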